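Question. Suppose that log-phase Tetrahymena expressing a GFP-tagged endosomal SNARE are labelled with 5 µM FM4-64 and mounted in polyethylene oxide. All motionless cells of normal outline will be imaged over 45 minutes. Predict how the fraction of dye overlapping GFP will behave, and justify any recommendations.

Model answer. The cells are measured during a physical disturbance, and reactions to handling can pass for native properties. Freshly cut pancreatic slices, for example, respond weakly to glucose, probably from cutting stress, and so understate the donor's function.

Here the disturbance is confinement, which continues, so waiting offers no recovery. Dye entering abnormal compartments without the SNARE should lower late scores, mimicking transport out of endosomes. If those compartments fluoresce green, scores could rise.

Specifically, immobilized Tetrahymena can form apparent multivesicular phagosomes, possibly through stress. These accumulate FM4-64 and become commoner as slides age, especially in polyethylene oxide. Use fresh mounts and a fixed exclusion rule. Hide GFP, examine the dye throughout each cell, and image and quantify only those with few or none of these structures.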